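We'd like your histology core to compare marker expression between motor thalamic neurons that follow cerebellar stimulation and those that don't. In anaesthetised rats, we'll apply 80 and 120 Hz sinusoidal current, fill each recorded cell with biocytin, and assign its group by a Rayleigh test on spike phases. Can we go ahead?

Your grouping depends on a net quantity, and a net quantity reads as nothing when its contributions counterbalance. An additive can similarly leave bacterial growth looking normal by shifting maximal rate and nutrient affinity in compensating directions.

For you, the counterweights are spikes half a cycle apart. Thalamic cells often fire that way at these very effective frequencies, so some strongly entrained neurons would fail the test and enter your negative group, blurring any marker difference.

Please revise the assignment first. At each frequency, view the phase histogram and calculate the phase-locking value from both raw and doubled phases, the latter merging opposite peaks. Classify each cell by the larger value, requiring more than 4.2/√N for N spikes, and then send us the tissue.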